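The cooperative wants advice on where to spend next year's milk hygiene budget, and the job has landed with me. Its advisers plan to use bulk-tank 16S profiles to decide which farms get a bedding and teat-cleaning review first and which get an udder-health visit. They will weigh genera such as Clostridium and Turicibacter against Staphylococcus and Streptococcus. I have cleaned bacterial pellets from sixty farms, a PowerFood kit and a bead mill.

My extraction could send advisers to the wrong farms. Beating alone tilts profiles towards Clostridium and Turicibacter and away from Staphylococcus and Streptococcus, exactly the contrast they're using. It also lowers Shannon diversity, and yields won't warn me.

Before milling, then, each pellet gets 100 U mutanolysin plus lysozyme (I'll use 25 µg/mL final) in 450 µL MBL at 37 °C, followed by 10 µL proteinase K at 12.5 mg/mL at 55 °C. Thirty shaken minutes apiece is enough. After ten minutes at 70 °C, it goes through beads and column.

The mill setting could skew the list too, and maximum power isn't automatically right. I'll put intact cells of staphylococci, streptococci, Corynebacterium and Gram-negatives, in known proportions, through that workflow. Ten seconds at 4 m/s will compete with six half-minute runs at 6.5 m/s, and the more faithful profile wins.

Reports from elsewhere conflict, so before ranking anyone I'll extract several milks in replicate, with and without enzymes, and check whether the proportions or my advice change.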